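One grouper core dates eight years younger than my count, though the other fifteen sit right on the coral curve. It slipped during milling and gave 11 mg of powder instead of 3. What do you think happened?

Most likely the slip cut into later growth. About 8 of your 11 mg came from outside the intended core, and for a fish hatched on the post-bomb decline, that younger carbonate lowers Δ14C and makes the birth year look too recent. For one hatched before or during the rise, it raises the value, with the same effect on the date.

As a check, an eight-year shift on the decline requires the extra powder to have formed about eleven years after the core, on average. Put the milled otolith under a dissecting microscope and see which zones the cut crossed, including in depth. That should separate the possibilities:

- If the cut reaches well into the adult zones, later growth explains it. Exclude the result as a milling failure.
- If it runs into the mounting resin, that may have contributed, since petroleum-based epoxy has essentially no radiocarbon. This is less likely, because the usual acid digestion of carbonate releases little carbon from resin, but ask how the sample was processed.
- If it stays within the first few zones, mixing can't explain all eight years. Have a second reader count the section blind, watching for split annuli, and check the vial number against the fish.

If an intact core remains in the other otolith, mill 3 mg from it and rerun. I would expect it to land on the curve. If you sectioned that one for the count, fifteen agreeing fish already support your ageing, and I would pay for a replacement only if this was your oldest specimen. Report the excluded value with its mass and the slip, and don't try to correct it, since the mixture is too uncertain.

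For the next batch, check that the mount is fully set, mill in shallow passes, and weigh each sample before submission. Holding back anything more than about 50% over target will catch this before you pay for it.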